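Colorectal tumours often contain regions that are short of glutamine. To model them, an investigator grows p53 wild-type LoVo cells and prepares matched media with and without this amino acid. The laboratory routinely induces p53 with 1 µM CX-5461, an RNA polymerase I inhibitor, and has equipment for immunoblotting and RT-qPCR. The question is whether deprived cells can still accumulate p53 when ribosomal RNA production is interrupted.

The usual approach is to apply the routine dose in both media and read a flat p53 band as failed signalling. This assumes that the drug works equally well in both. Without glutamine, however, 1 µM can leave pre-rRNA itself near vehicle levels, so the signalling pathway may never have been challenged. Failed translation is not the explanation, since cells keep making uL5 and uL18, the ribosomal proteins that inhibit MDM2. About 10 µM can restore both responses. The effective dose must therefore be found in the deprived medium.

1. Culture cells for about 16 hours in either 0 or 4 mM glutamine.

2. Treat each set for 8 hours with vehicle, 1 µM and 10 µM, adding intermediate doses where possible. If only one dose can be tested without glutamine, choose 10 µM.

3. Measure p53 and pre-rRNA together, using primers in the 5′ external transcribed spacer. Divide each value by the vehicle value for the same medium. Adopt the lowest dose that both lowers pre-rRNA and raises p53.

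4. Suspect an ineffective dose when neither moves. Investigate downstream steps when pre-rRNA alone responds. Include an MDM2 inhibitor, which should raise p53 in either medium.

5. Confirm reduced transcription by labelling nascent RNA, because abundance depends on lifetime as well as synthesis. To measure lifetime, add 20 µM actinomycin D, sample over an hour and plot ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Establish why p53 rose, since CX-5461 also acts on topoisomerase II. Measure γH2AX, test whether uL5/uL18 knockdown abolishes induction, and compare independently titrated BMH-21.

The cause of the resistance is unknown, and evidence for rescue is limited to cultured colorectal cells. Treat the tenfold increase as a starting point, retitrate after changing the line or moving to dialysed serum, and do not assume rescue in animals.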